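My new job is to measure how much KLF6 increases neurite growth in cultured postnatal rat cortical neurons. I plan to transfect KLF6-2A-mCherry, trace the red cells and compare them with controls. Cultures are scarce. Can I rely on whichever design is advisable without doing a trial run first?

I should switch to untagged KLF6 with a separate EGFP plasmid, at four parts to one. That design works in these neurons and needs no pilot, though I'll still include an inert control and stain for KLF6.

I can also count on the linked version giving less growth, possibly so little that it looks inactive. Nobody knows why. I expect to lose most of the gain, but that amount is thinly supported.

Any linked construct would need a trial beside the untagged gene and the control, even if a relative works that way. I'll go untagged.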